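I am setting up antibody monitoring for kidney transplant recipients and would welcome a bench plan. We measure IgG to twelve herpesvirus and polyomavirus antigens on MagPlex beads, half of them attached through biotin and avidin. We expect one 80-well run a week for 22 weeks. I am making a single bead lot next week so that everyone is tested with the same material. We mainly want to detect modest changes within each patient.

A single lot helps only while it stays unchanged. Refrigerated for that long, your biotinylated antigens in particular may read progressively higher or lower, mimicking patient changes that one normalization factor cannot remove. Bank the lot at −80°C on the day you make it.

Take up the blocked beads in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, at pH 7.4 and without glycerol. Fill about 26 light-protected tubes per region with 50,000 beads each (80 × 500, plus 25%). Freeze all but one, which stays at 4°C.

A day later, run thawed against unfrozen beads with a triplicate serum dilution series positive for all twelve antigens. Accept coinciding curves with between-condition CVs generally under 10%, and move any exception to small, fresh preparations.

Thereafter, thaw, resuspend and pool one tube per region weekly, returning nothing to the freezer. Storage for six months has not been formally established, so follow each antigen's linear-range signal in newly thawed control serum on every plate. Run any replacement lot alongside this one before switching.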